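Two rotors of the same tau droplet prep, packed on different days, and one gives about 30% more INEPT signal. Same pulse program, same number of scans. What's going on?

My best bet is that the rotors contain different amounts of dense phase. Droplet pellets carry a variable amount of supernatant and trapped air, and transfer losses can easily make a 30% difference.

I'd work through the causes in this order.

1. The protein loading differs. Compare net sample masses, remembering that buffer weighs nearly as much as condensate. Then, assuming carbon labelling, record a direct excitation carbon spectrum of each with a recycle delay of 10 to 15 s. If that also differs by 30%, normalise to it and you're done.

2. The samples are at different ages. Tau condensates can stiffen or form fibrils over days, and may age differently in the tube and rotor. Less INEPT together with more CP per unit protein points to this. If they are weeks apart, the older one could instead give more INEPT, because its remaining liquid protein may tumble faster. That may not hold for tau, so check it for narrower lines and run a gel to exclude cleavage. Match both the time since droplet formation and the time since packing.

3. Hydration or temperature differs. INEPT is very sensitive to mobility, so slight drying during packing matters. Compare the water to protein signal ratios, reweigh for leaks, and use sealing inserts. Match the spinning rate, gas flow and set point, and allow 15 minutes to equilibrate.

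4. The spectrometer response changed. Retune, match and recalibrate the pulses on each rotor, and check that receiver gain and processing scale agree.

The quickest test is to run both rotors in one session, collecting proton, direct carbon, INEPT and CP spectra. If the gap disappears, it was probably the setup, or the younger sample has caught up. Otherwise, scale and overlay the INEPT spectra. A uniform difference suggests loading, while changed linewidths or relative peak heights suggest a different physical state.

If it remains unclear, pack two rotors side by side from a fresh prep, spinning the material straight in with the same speed and time and removing the supernatant the same way. Their difference gives you a first estimate of packing error. Weigh each rotor empty, packed and after every run.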